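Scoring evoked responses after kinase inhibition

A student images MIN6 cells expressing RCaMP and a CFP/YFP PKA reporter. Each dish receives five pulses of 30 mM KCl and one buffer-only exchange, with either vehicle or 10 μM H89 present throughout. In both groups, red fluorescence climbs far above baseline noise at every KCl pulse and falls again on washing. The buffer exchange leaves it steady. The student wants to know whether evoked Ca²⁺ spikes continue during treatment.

These recordings can be scored directly from RCaMP. Its modest affinity becomes a problem when a drug leaves the trace flat or ambiguous, because small surviving spikes then look like no spikes at all. That situation calls for a high-affinity indicator such as YC-Nano50 in parallel cells. Here, RCaMP resolves every pulse in both conditions, so a second indicator is unnecessary.

1. Outline each cell and choose a nearby cell-free region. Subtract that region's mean red intensity from the cell's intensity in every frame.

2. Average the corrected signal before the first pulse to obtain F₀, and express the trace as F/F₀. Use the same baseline window for vehicle and H89 dishes.

3. Mark the times of KCl addition and washout. Measure any deflection during the buffer-only exchange to establish how much signal comes from handling alone.

4. Count a spike when the signal rises with KCl, clearly exceeds both baseline noise and the buffer-only deflection, and returns toward baseline on washing. Apply one criterion to both groups.

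5. For each cell, divide the number of pulses that produced a spike by five. Summarize these fractions by dish, since cells sharing a dish are not independent replicates.

6. Plot the PKA reporter's background-subtracted, baseline-normalized emission ratio on the same time axis. Because the two signals come from the same cells, their timing can be compared directly.

The student can report that KCl-evoked Ca²⁺ spikes persist in 10 μM H89 under this stimulation protocol, showing traces from both groups. Persistence does not mean that the spikes are unchanged. Peak F/F₀ is worth reporting, but fluorescence is not proportional to Ca²⁺ concentration, and these traces are uncalibrated. H89 also acts on targets other than PKA, so any difference between groups should be described as an effect of the drug.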